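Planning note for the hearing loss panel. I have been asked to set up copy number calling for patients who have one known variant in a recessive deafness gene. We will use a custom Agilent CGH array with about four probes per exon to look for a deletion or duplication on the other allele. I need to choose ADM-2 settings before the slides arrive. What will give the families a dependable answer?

The missing allele could occupy just four probes, which rules out my instinct to be strict. Moving from threshold 6 to 8 drops something like half of genuine calls, especially short ones, and lets long, shallow artifacts survive. I shouldn't quote that fraction as exact. It credits unvalidated database matches, and sample or locus quality may influence it.

The choice that matters most is therefore threshold 6. Fuzzy Zero also costs true calls, so it stays off.

How do I handle the extra false calls? First I'll demand a minimum of two probes and an absolute mean log2 ratio over 0.3. Then I'll count probes above +0.5 in gains or under −0.8 in losses, requiring at least one third, or two when there are three. That should clear about half the false calls.

Two trained readers need to examine each entire profile, rejected calls included, and grade candidates as likely, possible or unlikely. Artifacts can survive even that, so I'll budget for independent confirmation of every second allele we intend to report.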